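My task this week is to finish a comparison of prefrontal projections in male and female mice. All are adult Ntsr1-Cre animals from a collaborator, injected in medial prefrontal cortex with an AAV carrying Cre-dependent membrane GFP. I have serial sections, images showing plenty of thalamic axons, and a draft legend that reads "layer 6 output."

Can I defend that legend yet? Thalamic axons fit the pattern described for a line listed as GN209: chiefly layer 6, though with scattered layer 5 neurons. Yet results vary across laboratories, and GN220 can instead mark only a sparse layer 5a group that densely innervates accumbens. The name Ntsr1-Cre therefore cannot assign a layer here. I will ask which line we received, remembering that founder is an untested explanation. Then I will locate the somata against calbindin, Ctip2 and FoxP2 counterstains and add accumbens images to the thalamic ones before wording anything.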